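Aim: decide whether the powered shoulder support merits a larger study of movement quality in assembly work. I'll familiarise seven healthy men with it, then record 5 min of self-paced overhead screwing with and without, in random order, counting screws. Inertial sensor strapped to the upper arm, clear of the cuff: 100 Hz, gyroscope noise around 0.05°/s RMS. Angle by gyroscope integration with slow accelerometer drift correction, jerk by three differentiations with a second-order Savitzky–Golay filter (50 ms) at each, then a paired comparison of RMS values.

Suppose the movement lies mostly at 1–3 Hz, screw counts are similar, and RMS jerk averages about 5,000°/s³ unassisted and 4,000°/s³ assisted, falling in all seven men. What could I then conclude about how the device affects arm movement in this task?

Three differentiations can turn sensor noise into convincing jerk, so that is the first thing to size up. Your gyroscope measures velocity, so one differentiation essentially undoes the integration, and each five-point filter limits high-frequency gain. White noise of 0.05°/s should emerge as roughly 40–50°/s³. That is about 1% of your values and, adding in quadrature, contributes almost nothing. The filters also preserve the movement, losing only about 6% at 3 Hz and less below it.

Motor vibration or strap wobble could contribute, because this processing is most sensitive around 10–15 Hz. However, motor vibration would raise assisted jerk, and mounting clear of the cuff limits direct interference. Your values also need no artefact to explain them: an oscillation of about 2.5° RMS at 2 Hz gives 5,000°/s³. A look at the jerk spectra would confirm that the difference lies in the movement band.

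RMS jerk also depends on movement size and tempo. A 20% fall could come from strokes that are 20% smaller or about 7% slower. Similar screw counts argue against simple slowing, although the upper arm might move less while the forearm does more. That would still be a real effect of the device, and you can characterise it from the same recordings using excursion, stroke frequency and dimensionless jerk per stroke.

You could conclude that the device reduces upper-arm angular jerk by about 20% at similar work output, consistent with smoother or steadier upper-arm movement in this task. A fall in all seven men gives a two-sided sign-test p of about 0.016. That justifies the larger study, which can establish whether the change extends to hand precision, fatigue and real workers.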